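Read a plasma size profile hastily, and you will say that albumin carries a palmitate-linked oligonucleotide, because the drug emerges where albumin does. Yet that peak can remain when albumin is absent. Scarcer proteins of similar size may be binding it, although their identity is unconfirmed.

Brain blots offer a firmer example. An antibody to one domain of amyloid precursor protein detects both secreted and full-length forms, which run nearly together. Call the whole band secreted, and you overestimate secretion.

In each case, a position that several molecules can occupy is awarded to the familiar one.

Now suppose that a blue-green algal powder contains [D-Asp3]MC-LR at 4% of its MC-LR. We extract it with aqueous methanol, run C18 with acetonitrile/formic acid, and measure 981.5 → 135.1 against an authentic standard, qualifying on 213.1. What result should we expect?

Retention is our position, and those fragments, like the antibody, recognise shared parts. Expect 4% only if the analyte is alone there, and otherwise more.

MC-LR can bring dmAdda isomers, short of one Adda backbone methyl, that pass both retention and ion-ratio checks. Their usual abundance is uncertain, but a hypothetical 1% of MC-LR, responding equally, would turn our 4% into 5%.

So quantify on 981.5 → 539.3 and qualify on 375.2, keeping the peak separate from [Dha7]MC-LR, which also yields 539.3. Then look 14 Da away, at 553.3 and 361.2, where the hidden isomers give signals of their own.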